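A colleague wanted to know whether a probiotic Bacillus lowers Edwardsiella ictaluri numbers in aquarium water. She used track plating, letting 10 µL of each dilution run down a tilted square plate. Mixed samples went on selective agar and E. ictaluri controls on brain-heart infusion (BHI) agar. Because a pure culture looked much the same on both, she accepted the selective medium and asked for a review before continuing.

The agreement between her media does not establish that either recovers the organism. E. ictaluri can grow in patches on ordinary BHI agar, and adding catalase restores isolated colonies. The suspected cause is peroxide from autoclaving or light, which dense cells remove collectively but cells strung along a track cannot. Both media could therefore miss the same cells. A catalase-positive Bacillus might also rescue nearby cells, making an effective probiotic look useless.

She should repeat the counts this way.

1. Autoclave both agars and let them reach 45–50 °C, so that the enzyme survives.
2. Add freshly dissolved, filter-sterilized bovine liver catalase to 100 U/mL in each. Dividing 100,000 by the powder's activity in U/mg gives milligrams per litre. Swirl gently, pour at once and refrigerate in darkness.
3. Run a pure dilution series on BHI with and without catalase. This matters because the remedy comes from one strain, with neither dose nor mechanism tested. Equal counts of well-separated colonies would let her drop it.
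4. Look for roughly tenfold decreases between tenfold dilutions. If supplemented tracks go from patches to nothing, confirm that the enzyme bubbles in hydrogen peroxide and remake the plates.
5. Plate each species alone. If they are easily distinguished and the Bacillus does not overrun mixed tracks, selection is unnecessary. Otherwise, measure recovery on selective catalase agar against nonselective catalase agar.
6. Put controls and mixtures on the same batch, with at least three cultures of each.
7. Incubate at 30 °C, inspect the next morning and at 48 hours, and adopt a time when counts are stable.
8. Count separate colonies only. Multiply the mean per track by the dilution factor and divide by 0.01 mL to obtain CFU/mL.

The essential correction is catalase in every counting plate, including the reference.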